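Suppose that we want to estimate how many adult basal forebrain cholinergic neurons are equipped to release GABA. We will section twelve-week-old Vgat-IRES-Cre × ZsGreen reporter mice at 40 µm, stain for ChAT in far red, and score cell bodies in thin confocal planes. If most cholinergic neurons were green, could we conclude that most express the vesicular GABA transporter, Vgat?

Stacked cells can masquerade as one double-labeled cell, but thin optical planes largely remove that worry. The harder problem is that a lifelong record is being read as a present state. When gene activity trips an irreversible switch, a brief episode in development leaves the same signal as expression that continues today.

Here Cre trips the switch, and ZsGreen stays on whatever Vgat does later. The count could therefore greatly overstate adult expression. This cross can label most basal forebrain cholinergic neurons, whereas virus given to adults labels only a few percent. The supposed result would show only that Cre had been active at some time.

For a question about adults, inject about 30 nl of Cre-dependent fluorophore AAV into eight-week-old Vgat-IRES-Cre mice and examine them four weeks later. Because viral coverage is incomplete and laboratories' results differ, establish the actual fraction by Vgat in situ hybridization with ChAT staining. A ChAT-Cre cross, by contrast, is usually as specific here as virus, though either needs staining to confirm that at least 95% of labeled cells are cholinergic.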